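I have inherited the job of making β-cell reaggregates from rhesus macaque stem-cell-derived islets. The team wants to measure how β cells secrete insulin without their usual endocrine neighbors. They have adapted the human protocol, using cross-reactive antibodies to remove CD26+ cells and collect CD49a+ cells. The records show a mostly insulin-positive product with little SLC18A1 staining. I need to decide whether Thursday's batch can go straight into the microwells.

The experiment assumes that the neighbors are gone, and our panel cannot establish that. In human preparations, δ cells can travel with β cells through these two bead steps. On our slides they would just be nuclei lacking both markers. Since somatostatin suppresses insulin release, I could be rebuilding the very interaction we meant to remove.

Human results are inconsistent, and CD49a on δ cells is only a possible explanation. I cannot predict what macaque cells will do, so I will look directly.

Before reaggregating, I will plate an aliquot thinly and stain it with DAPI and macaque-validated antibodies against insulin and somatostatin. I will tally 500 cells, keeping double-positive and double-negative cells separate from the two single-hormone groups. Insulin-only cells over total nuclei will give my β estimate, and somatostatin-only cells over total nuclei will give the δ share. I will also compare INS, GCG and SST transcripts across the three fractions to see where each population went.

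If many δ cells remain, I will tell the team that these reaggregates cannot represent β cells acting alone.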